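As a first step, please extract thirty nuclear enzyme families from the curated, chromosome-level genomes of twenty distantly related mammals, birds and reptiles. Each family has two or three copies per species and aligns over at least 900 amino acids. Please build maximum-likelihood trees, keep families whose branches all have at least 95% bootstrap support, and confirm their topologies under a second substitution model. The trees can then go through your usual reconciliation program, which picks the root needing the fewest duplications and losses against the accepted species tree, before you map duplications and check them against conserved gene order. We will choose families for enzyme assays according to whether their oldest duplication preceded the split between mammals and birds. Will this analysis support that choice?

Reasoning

Reconciliation takes every branch literally, so one misplaced lineage can create a false ancient duplication followed by several losses. That is chiefly a problem with weakly resolved trees. Your long alignments, support threshold and second substitution model leave little room for it, while distantly related species limit conflict from ancestral polymorphism. Curated chromosome-level genomes also make missing copies and duplicated assembly fragments unlikely.

Choosing the root by fewest events might seem to favour young duplications, so consider a family with two copies. If duplication came before the split, the central branch separates two groups, each containing mammals and birds. Rooting there costs one duplication, and rooting elsewhere adds events. If the lineages duplicated independently, that branch instead separates the mammalian copies from the bird and reptile copies. These are different unrooted trees, so the root choice cannot easily turn one history into the other. Extensive complementary losses could disguise an old duplication, but with copies retained in all twenty species and their locations available, that has limited scope.

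The copies can also keep exchanging sequence after they arise. Gene conversion makes them resemble each other within a lineage, so an old duplication can look young. However, conversion tracts usually span hundreds of bases, whereas your coding regions cover at least 2,700, generally spread among exons. Patchy conversion would tend either to leave the majority signal intact or to lower support and remove the family. Repeated conversion of whole genes could give a confident wrong tree, but it would imply separate duplications at matching positions in different lineages. Your gene order comparison would flag that pattern, because conversion changes the sequence while leaving the neighbouring genes in place.

Yes, I am fairly confident that this analysis will support your choice of families. You are asking about a deep, well-separated split, and the plan already tests the sequence evidence against an independent record of each duplication. Go ahead with the extraction and reconciliation as planned.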